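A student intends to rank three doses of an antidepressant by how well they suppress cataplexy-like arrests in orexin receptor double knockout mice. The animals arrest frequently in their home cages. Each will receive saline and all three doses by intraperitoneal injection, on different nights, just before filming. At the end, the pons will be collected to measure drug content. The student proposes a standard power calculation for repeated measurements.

Question 1. What would be wrong with hastily concluding that this study needs many times more mice?

That conclusion would borrow a problem from a different procedure. In narcoleptic mice, a pontine cannula combined with vehicle infusion shortly before recording can remove nearly all arrests, leaving little to suppress. Assuming such a loss here would inflate the cohort for no benefit.

Question 2. Which detail settles the matter?

The doses are injected intraperitoneally. After saline by that route, arrests remain common enough for suppression to be detected. The pons is touched only after all the behavior has been recorded, so collecting it cannot alter the counts.

Question 3. How should the experiment be run?

Randomize the order of the four treatments, leave enough time for washout, and film at the same hour each night. Have a blinded observer count arrests, then compare each dose with saline within animals, allowing for multiple comparisons. The student should keep the standard calculation and carry out the crossover as proposed.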